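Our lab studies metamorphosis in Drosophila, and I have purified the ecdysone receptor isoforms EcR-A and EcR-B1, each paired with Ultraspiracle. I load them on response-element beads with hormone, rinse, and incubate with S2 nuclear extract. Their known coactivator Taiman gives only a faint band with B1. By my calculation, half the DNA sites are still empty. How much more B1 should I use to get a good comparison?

You may need less. Extra receptor can lower coactivator recovery despite empty sites and a rinse before extract, so a faint band could mean too much or too little. This isn't established for EcR, so test both directions. Carry a twofold series of each isoform, from one-sixteenth to four times your present amount, through the full procedure, including a receptor-free control. Extend it if Taiman is strongest at an end. Use each isoform's smallest amount giving nearly maximal Taiman above background. Those amounts may differ several-fold even if DNA binding is alike.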